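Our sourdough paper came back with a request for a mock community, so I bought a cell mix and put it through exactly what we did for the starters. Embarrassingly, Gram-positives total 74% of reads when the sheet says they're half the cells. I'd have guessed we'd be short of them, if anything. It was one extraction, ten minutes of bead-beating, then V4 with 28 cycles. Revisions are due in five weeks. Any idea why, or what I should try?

My first bet is that you're comparing reads with cell percentages. Gram-positives in these mixes, such as Bacillus, can carry many 16S copies. Look for a 16S-adjusted column on the sheet, or multiply each cell fraction by its copy number and rescale to 100%. Check the units too: some standards list genomic DNA shares, and smaller genomes contribute more copies per nanogram. Your 74% may be close to the correct expectation.

If a gap remains, look at individual species. One missing or very low Gram-negative suggests a primer mismatch or a classification or filtering problem, so compare your primers and unfiltered ASVs with the supplier's reference sequences. Enterobacteria are easily left unassigned at genus level with V4.

If one genus accounts for the excess, suspect the product. ATCC's 20-strain cell mix can give roughly five times the expected Bacillus, for unclear reasons, even with sound methods. Before changing your lysis, run another supplier's cell mix in duplicate, and report both.

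If all the Gram-negatives are low, their DNA may be shearing after early release, or PCR may be skewing things. Sequence the matching DNA standard alongside triplicate extractions beaten for three and ten minutes, all in one run. A skewed DNA standard points to PCR or analysis, so include it at 25 cycles too. Skew confined to the cells points to extraction or the cell mix itself. Order any standards this week if the recalculation doesn't settle it.

For the revision, report observed against expected 16S proportions using your original protocol, since that is what the starters went through. Modest residual bias is normal and only needs acknowledging.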